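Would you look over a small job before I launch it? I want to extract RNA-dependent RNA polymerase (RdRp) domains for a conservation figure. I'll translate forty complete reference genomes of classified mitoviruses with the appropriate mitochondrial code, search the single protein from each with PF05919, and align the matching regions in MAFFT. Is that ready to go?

You are letting a profile pick out sequences for you, which can mislead when it was trained on more than its name admits. PF05919 is such a case, as its source alignment has included reverse transcriptase relatives. Among cellular proteins it can pick up maturases and intron proteins, which then get counted as viral. There you would divide the alignment by phylogeny and keep hits that prefer the RdRp profile to the reverse transcriptase one.

That error requires reverse transcriptases among the proteins being searched. Yours come from recognised mitoviruses, whose single protein is the RdRp. Their identity is already settled, and the profile is only locating a region within each one. Go ahead with PF05919 as supplied, extract the matching regions and align them.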